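Beneath the sharp peaks in an NMR spectrum of fecal extract, there can lie a broad swell, probably from leftover macromolecules. It varies between samples and gets integrated with each peak, exaggerating weak metabolites most. Whatever shares your measurement window is booked as your target.

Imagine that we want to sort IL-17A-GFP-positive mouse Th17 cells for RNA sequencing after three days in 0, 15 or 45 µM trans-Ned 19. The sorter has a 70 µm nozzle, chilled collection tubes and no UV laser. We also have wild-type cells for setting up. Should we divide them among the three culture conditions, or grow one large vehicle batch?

Our samples also carry unequal amounts of something that can add signal, since this drug fluoresces. It is the swell, and GFP is the peak. With a vehicle gate, treated negative cells could enter the collection tube, and their RNA would suggest that the drug weakens the Th17 programme.

The spectroscopist can filter the offending material out, but ours travels with the cells. And trans-Ned 19 can show up as GFP even without UV illumination, inflating the positive fraction as the dose rises. So divide the wild-type cells, and match their activation, exposure and washing to the reporters'. Before sorting each dose, run its wild-type partner at the same settings and put the gate at that sample's 99.5th percentile.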